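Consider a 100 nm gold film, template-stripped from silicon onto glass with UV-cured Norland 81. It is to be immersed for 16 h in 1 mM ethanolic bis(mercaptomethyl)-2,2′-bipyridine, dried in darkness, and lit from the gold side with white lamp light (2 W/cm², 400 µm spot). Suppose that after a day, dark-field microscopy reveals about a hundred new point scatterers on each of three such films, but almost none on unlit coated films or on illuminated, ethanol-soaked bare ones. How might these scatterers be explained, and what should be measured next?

The scatterers are most likely small gold protrusions formed by light-driven restructuring at the molecule–gold interface. Next, locate the same spots by AFM and SEM to establish their size, shape and metallic character, record their individual scattering spectra, and measure their formation rate against intensity and wavelength.

The controls show that both light and the coating are needed. Thiol binding can loosen surface gold atoms, and illumination plausibly helps them move and gather into features that scatter brightly against the flat film.

Could the adhesive be blistering underneath instead? The 100 nm of gold transmits roughly a percent of the light or less, and the spot receives only about 2.5 mW, mostly reflected, giving warming of roughly a kelvin or two. More decisively, the illuminated bare films have the same glue, ethanol soak and light exposure, yet stay almost clear. A monolayer on top barely changes the light or heat reaching the glue. The support therefore does not explain the pattern, and the measurements belong on the coated gold surface.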